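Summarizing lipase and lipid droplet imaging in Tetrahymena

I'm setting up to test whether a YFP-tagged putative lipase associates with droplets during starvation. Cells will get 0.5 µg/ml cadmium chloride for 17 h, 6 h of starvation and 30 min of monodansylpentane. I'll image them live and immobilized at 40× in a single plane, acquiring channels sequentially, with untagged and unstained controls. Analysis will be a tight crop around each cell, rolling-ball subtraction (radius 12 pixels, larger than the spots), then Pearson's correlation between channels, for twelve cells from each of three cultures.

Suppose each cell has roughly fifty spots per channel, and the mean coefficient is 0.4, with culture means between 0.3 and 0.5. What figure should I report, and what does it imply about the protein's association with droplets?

With fifty spots in each channel, some will overlap by chance, but Pearson's coefficient already allows for that: independently scattered spots give an expected value near zero. The exception is that both sets are confined to the cell, while the corners of the crop are dark. Your tight crop limits this, and the rolling ball removes most of the shared diffuse glow. As a rough estimate, if spots cover a tenth of the cell and the cell fills 70% of the crop, confinement contributes about 0.03. Shared exclusion from the macronucleus and vacuoles adds a little, but is unlikely to approach 0.4.

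I also considered whether one object could light up both channels without any lipase there. Monodansylpentane has broad, environment-sensitive emission, and food vacuoles can autofluoresce. However, the dye is barely excited at YFP wavelengths, you acquire sequentially, and six hours of starvation clears most food vacuoles. Anything bright enough to explain your result would be evident in the stained untagged cells or the unstained tagged cells.

Cadmium, presumably your inducer, can also stress cells and drive the fusion above native levels. Your dose is a modest, routine one for Tetrahymena. It might alter droplet numbers or add protein elsewhere in the cell, but neither would readily make unrelated spots line up with droplets. It does mean that the result describes the induced fusion protein.

Report a mean Pearson's coefficient of 0.4, with culture means ranging from 0.3 to 0.5, from three cultures of twelve cells each. With clean controls, that supports reproducible, partial association of the tagged lipase with droplets in starved cells. It doesn't mean that 40% of the protein is on droplets, and at 40× you can't distinguish binding to the droplet surface from residence in a closely adjoining structure.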